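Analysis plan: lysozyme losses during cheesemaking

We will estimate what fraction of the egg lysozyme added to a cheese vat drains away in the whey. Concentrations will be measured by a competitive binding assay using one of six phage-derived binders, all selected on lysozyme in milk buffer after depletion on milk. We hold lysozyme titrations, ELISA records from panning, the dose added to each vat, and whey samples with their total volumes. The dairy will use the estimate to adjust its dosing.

Before calculating losses, we will measure each binder against purified bovine α-lactalbumin. It shares lysozyme's fold and is abundant in whey, so cross-reaction would inflate the estimate. Selection in milk does not exclude clones that bind both equally. How often this happens is unknown, so all six will be tested, starting with any showing high milk-only ELISA signal.

We will record the preparation's calcium state, titrate both proteins in the same orientation, and fit one model to obtain S = Kd(α-lactalbumin)/Kd(lysozyme). Serum albumin and cytochrome c will test stickiness, and the parent scaffold will be run against every protein.

Clones with S near one will be rejected. Even a large S may be insufficient, because α-lactalbumin at molar concentration C can mimic roughly C/S of lysozyme. Since apparent affinities depend on format, we will also assay whey made without added lysozyme, both plain and spiked.

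Only a passing binder will be used to calculate loss as whey concentration times whey volume, divided by dose. If none passes, we will change blocker, counter-select with α-lactalbumin and retest.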